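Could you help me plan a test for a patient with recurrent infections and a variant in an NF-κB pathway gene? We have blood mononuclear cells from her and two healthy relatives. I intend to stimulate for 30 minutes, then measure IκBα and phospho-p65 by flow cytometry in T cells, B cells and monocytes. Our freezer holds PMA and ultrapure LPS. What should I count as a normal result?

Your PMA tube has no ionomycin, which could tempt you to accept a partial T cell response as normal and overlook a defect. Expect essentially all healthy T cells to respond to PMA alone, along with the B cells. Ionomycin matters for cytokine production, but protein kinase C can activate IκB kinase without it.

For each person, run vehicle, 50 nM PMA and 100 ng/mL LPS for 30 minutes at 37°C. Fix, permeabilize with methanol, and stain for both markers plus CD3, CD20 and HLA-DR. Against each lineage's own vehicle, look for lower IκBα with higher phospho-p65.

A normal result has both lymphocyte peaks moving as a whole with PMA. Monocytes should respond strongly to LPS, with no robust PMA shift.

If many of her T cells stay put, check the reagent, temperature and fixation against the healthy samples, then repeat. A reproducible difference deserves investigation. These expectations rest on few donors and overnight-cultured cells, so establish your own healthy range with matched handling.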